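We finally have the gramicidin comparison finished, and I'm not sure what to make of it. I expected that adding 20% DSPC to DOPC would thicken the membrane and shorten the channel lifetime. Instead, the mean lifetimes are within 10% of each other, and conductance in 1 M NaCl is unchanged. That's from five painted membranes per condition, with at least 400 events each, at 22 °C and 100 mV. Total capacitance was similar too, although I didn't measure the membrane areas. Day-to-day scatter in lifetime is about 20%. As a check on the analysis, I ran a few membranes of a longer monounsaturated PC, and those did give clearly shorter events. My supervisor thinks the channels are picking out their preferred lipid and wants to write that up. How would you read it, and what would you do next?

My best bet is that little DSPC reached the fluid bilayer, so I wouldn't write this up as lipid selection. DSPC melts at about 55 °C, and at 22 °C it can precipitate from the painting solution, remain in the annulus or form gel domains. Each leaves gramicidin in nearly pure DOPC. Alternatively, if you used decane, retained solvent may mask a small thickness change.

Your longer PC shows that you can detect a large effect, but five membranes with 20% scatter could hide a modest one. Unchanged conductance says little, since it is fairly insensitive to thickness.

First, inspect the painting solution at 22 °C, spin it and compare supernatant composition with the starting mix, ideally by LC-MS. Then photograph the membranes and measure capacitance per bilayer area, since total capacitance cannot establish thickness.

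Next, compare DOPC, 20% DSPC and 20% of your longer unsaturated PC, interleaved on the same days with membranes as replicates. Use folded bilayers, or squalene if the DSPC stays dissolved, to minimise solvent. If only the unsaturated blend thickens and shortens lifetimes, DSPC is probably missing or segregated. Dye-labelled giant vesicles can reveal gel domains.

If DSPC is precipitating and you can't fold bilayers, try drying an aqueous lipid suspension over the aperture, rehydrating, clearing the hole and resealing with plain decane, so the lipid needn't dissolve first. This DPPS method is unproven for DSPC, so check thickness and prepare all three compositions the same way.

Your supervisor's idea becomes worth pursuing if a uniformly fluid, measurably thicker membrane gives longer lifetimes than a single-lipid membrane of that thickness.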